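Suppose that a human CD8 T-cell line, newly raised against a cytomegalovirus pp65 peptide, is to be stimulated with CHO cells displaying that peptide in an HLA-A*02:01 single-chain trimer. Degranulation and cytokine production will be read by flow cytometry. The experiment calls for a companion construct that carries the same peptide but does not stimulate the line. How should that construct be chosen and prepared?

Begin with the heavy-chain substitution V152E, and let your own T cells decide whether it qualifies. The customary choice, K66A, silences many HLA-A2-restricted T-cell receptors (TCRs), but a K66A trimer still activates a line specific for hepatitis B E183. Used unchecked, it can put an agonist in the negative-control well. V152E silences both that line and an unrelated TCR against HIV Gag. Its record extends only to those two specificities, and its advantage over K66A to the first, so the pp65 line needs its own test.

First, change valine 152 to glutamate, counting from the start of the mature heavy chain. Do this in the trimer carrying the pp65 peptide. A trimer with a nonstimulatory peptide is silent already and cannot reveal a loss of recognition.

Next, express the mutant and wild-type trimers transiently, and stain for total surface HLA-A2. Match their expression before going further, since a mutant may seem silent merely because less of it reaches the surface.

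Then coculture the line with mutant, wild-type and untransfected cells for three hours, and measure CD107a, IFN-γ and TNF. Wild type should activate, and the mutant should resemble untransfected cells. If activity remains, screen other helix substitutions in the same way. Finally, confirm the loss of activation in stable clones.

A construct that is silent alone need not be inert. The CD8-binding mutant D227K/T228A is no substitute, because its cognate trimer activates the E183 line when abundant nonstimulatory HLA-A2 shares the cell. Nor should V152E serve as filler beside an agonist. A nonstimulatory V152E trimer enhances that line's response to a little agonist on the same cell, an effect called coagonism that needs CD8 binding to the nonstimulatory complex.

Adopt the pp65 V152E trimer once it is silent with your line, at matched expression, under the conditions of the real experiment.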